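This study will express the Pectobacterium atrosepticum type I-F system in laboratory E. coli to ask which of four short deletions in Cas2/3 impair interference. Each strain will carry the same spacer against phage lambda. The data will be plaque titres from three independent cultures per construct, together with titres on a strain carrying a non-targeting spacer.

The design will also include targeting Cascade with an empty vector in place of Cas2/3. Cascade from Aggregatibacter actinomycetemcomitans suppresses M13 plaques in E. coli unaided, which can make a dead nuclease appear active. This is not established for our system or phage, but the extra strain costs little. The non-targeting strain cannot serve this purpose, because it lacks both binding and degradation.

Protection will be calculated as log10 of the non-targeting titre divided by the test titre. The deletions, wild type and Cascade-only strain will share their host, crRNA and induction. Each deletion will be credited with its protection minus that of Cascade alone.

If wild type exceeds Cascade alone by clearly more than replicate scatter, we will report each deletion as a fraction of that gap. Otherwise, we will try transformation with multicopy target and non-target plasmids, calculate non-target over target colonies per microgram, and score the deletions between the same two controls once those separate clearly.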